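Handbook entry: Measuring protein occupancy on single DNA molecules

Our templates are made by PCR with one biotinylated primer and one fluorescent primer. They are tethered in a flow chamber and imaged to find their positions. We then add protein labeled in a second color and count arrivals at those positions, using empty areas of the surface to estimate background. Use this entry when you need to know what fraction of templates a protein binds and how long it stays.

1. Put a restriction site about six bases from the fluorescent primer's 5′ end. The mapping dye can attract the protein's label, creating false binding exactly at DNA positions, where empty-area subtraction misses it.
2. Confirm that each template is cut only once, so the protein's footprint and flanking DNA stay tethered.
3. Map the DNA and fiducial beads in dim light, so later spot loss reports cleavage.
4. **Cut the dye off before adding protein.** Bleaching leaves remnants attached that may still stick. Digest with the lasers off and the stage still, for a time that brought spot loss to a plateau in a pilot.
5. Wash, reimage, and correct drift. Exclude spots that still fluoresce, because they retain dye.
6. Start recording, add protein, and score against the saved positions, since the DNA is now invisible.

The evidence is only qualitative, for Atto633 with Atto565-Tris-NTA, and sticking after bleaching has not been shown. Compare cut and uncut nonbinding control DNA with labeled protein and with free label. If they behave alike, skip digestion.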